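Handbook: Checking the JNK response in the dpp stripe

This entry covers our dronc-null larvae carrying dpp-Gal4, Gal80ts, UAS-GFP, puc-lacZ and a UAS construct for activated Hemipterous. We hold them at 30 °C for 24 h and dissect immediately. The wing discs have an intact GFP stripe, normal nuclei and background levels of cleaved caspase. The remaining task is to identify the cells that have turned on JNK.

1. Score puc-lacZ directly in the discs you have. A short pulse with recovery is needed when cells are dying, because the reporter rises slowly and is then depleted late in apoptosis. These discs lack Dronc and show no death, and 24 h allows the reporter to accumulate.
2. Set the threshold using identically shifted dronc-null discs without activated Hemipterous, because puc has some normal expression.
3. Map the positive nuclei against GFP to locate the response. You can read the pattern as usual, since apoptosis has not erased part of it.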